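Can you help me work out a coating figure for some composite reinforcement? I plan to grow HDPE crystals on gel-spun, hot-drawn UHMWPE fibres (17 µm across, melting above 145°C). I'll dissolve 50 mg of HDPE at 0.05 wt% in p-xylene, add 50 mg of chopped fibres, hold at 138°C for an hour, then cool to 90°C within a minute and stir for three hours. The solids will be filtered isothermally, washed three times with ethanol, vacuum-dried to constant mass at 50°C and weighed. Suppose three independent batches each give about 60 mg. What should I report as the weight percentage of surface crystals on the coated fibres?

The subtraction gives 10 mg gained in 60 mg, or about 17%, but it assumes that your 50 mg of fibre is still fibre at the end, so it is worth following both polymers through.

The difficulty is the hour at 138°C. A melting point above 145°C describes dry fibre. Xylene lowers the temperature at which polyethylene crystals are stable, and even extended-chain crystals have an equilibrium dissolution temperature of only roughly 120°C. High draw and tension can delay dissolution, but your fibres are chopped, free to retract, 17 µm thick and sitting in essentially boiling solvent. I would expect extensive swelling, loss of orientation and at least partial dissolution. It wouldn't take much to matter, since 10% of the fibre is half your apparent gain.

On cooling to 90°C, the released UHMWPE will crystallise more readily than the HDPE, on surviving fibres or as loose fibrils and gel. These deposits can look just like the intended coating, and the filter collects them whether attached or not. Meanwhile, some HDPE stays dissolved and leaves in the filtrate. Ethanol precipitates whatever remains in the wet cake, but even half a gram of retained liquid adds only about 0.25 mg, which is minor.

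Your balance therefore says only that 60 of the 100 mg of polyethylene was recovered. That could be 50 mg of fibre with 10 mg of deposit, 30 mg with 30 mg, or mostly recrystallised material. All could repeat well across three batches.

I wouldn't report a surface-crystal percentage from this procedure, only a net gain of 10 mg. Dissolve the HDPE at 138°C on its own, cool to about 100–110°C, then add the fibres and continue to 90°C. Run fibres through the same schedule in pure xylene, checking their mass, diameter, surface and first-heating DSC peak. If those are unchanged, loose crystals are excluded and the coated fibres still weigh 60 mg, you can report about 17 wt%.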